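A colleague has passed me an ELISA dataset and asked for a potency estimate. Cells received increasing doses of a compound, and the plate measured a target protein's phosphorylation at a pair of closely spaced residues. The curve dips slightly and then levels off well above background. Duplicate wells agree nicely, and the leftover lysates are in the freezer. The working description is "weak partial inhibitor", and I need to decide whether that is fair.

My first question is which states the phospho-antibody binds. If it is verified to require both phosphates, I can fit the curve. If either suffices, that plateau might be singly phosphorylated protein accumulating as the double form disappears, and tidy duplicates would tell me nothing about it. I can't assume this happens for our target, but the leftovers let me check.

In that case I need a digest that preserves the epitope and keeps the residues together. Every digest gets identical amounts of heavy synthetic peptide for each form. Then I capture with the assay's own phospho-antibody on beads and read the eluate by mass spectrometry, where one phosphate shifts the mass by about 80 Da.

At each dose, I calculate (endogenous/standard in treated) ÷ (endogenous/standard in vehicle), once for single and once for double. An unmodified peptide, with its own capture and standard, supplies the total-protein fold change to divide by. Repeat captures give me technical error.

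Then I plot two curves. A steep fall in the double form would make "weak" the wrong description.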